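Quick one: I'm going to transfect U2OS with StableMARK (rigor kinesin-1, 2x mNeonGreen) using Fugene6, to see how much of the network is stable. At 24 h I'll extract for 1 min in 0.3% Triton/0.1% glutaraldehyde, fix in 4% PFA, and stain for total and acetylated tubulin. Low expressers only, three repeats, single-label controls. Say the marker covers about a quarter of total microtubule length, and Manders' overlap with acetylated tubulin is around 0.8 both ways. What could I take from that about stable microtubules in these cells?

The overlap is informative only if the two labels report different things. If StableMARK simply recognised acetylation, their agreement would be circular. However, the acetylated residue, lysine 40 of alpha-tubulin, faces the microtubule lumen, while kinesin binds the outer surface, and acetylation alone has little effect on that binding. The marker's preference is better explained by the lattice conformation of long-lived microtubules. Acetylation also accumulates mainly on long-lived polymer, so a large acetylated but dynamic population is unlikely in untreated U2OS cells.

A rigor motor can also stabilise the microtubules it binds and so enlarge the population being measured. This matters mainly at high expression. Restricting analysis to low expressers addresses it, and coverage of only a quarter argues against indiscriminate decoration. Similar acetylation in untransfected neighbours on the same coverslips would confirm that any effect is small.

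Crowding near the nucleus can inflate Manders' coefficients and obscure individual filaments, making the length fraction approximate. With background properly thresholded, however, chance overlap is unlikely to give 0.8 in both directions for subsets this restricted.

The reasonable reading is that roughly a quarter of microtubule length in these cells belongs to the stable subset, and that this largely coincides with the acetylated network. About 80% of each signal lies on structures positive for the other, with the remainder compatible with patchy labelling, thresholding and some real difference between the populations. The figure describes polymer length rather than microtubule number, and actual lifetimes would require live imaging or a nocodazole challenge.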